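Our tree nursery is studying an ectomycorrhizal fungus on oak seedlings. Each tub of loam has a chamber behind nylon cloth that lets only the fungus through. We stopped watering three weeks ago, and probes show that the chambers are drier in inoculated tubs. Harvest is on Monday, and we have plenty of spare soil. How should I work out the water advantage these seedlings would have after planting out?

Measure how much the cloth obstructs water in fungus-free loam, and judge both treatments against that calibration. As loam dries, it can lose contact with fabric, probably through shrinkage. Control chambers then stay artificially wet, and a fungus that spans the break looks useful for solving a problem your tubs created. This explanation is inferred from very few soils and a single fungus, so check it for yours.

1. On Monday, sample moisture inside and outside every chamber, since inoculated tubs may be drier throughout. Save intact cores from both treatments.

2. Pack replicate 5 cm tall cores of fungus-free loam at tub density. Lay cloth horizontally through the middle of half of them.

3. Saturate them and fit tensiometers 1.25 cm above and below the middle. Allow evaporation from the top, log potentials and weigh twice daily.

4. Calculate conductivity as K = q/(Δh/Δz − 1). Here q is half the evaporated volume per area and time, Δh is lower minus upper matric head in centimetres, and Δz is 2.5 cm. A larger Δh with cloth at similar flux signals obstruction, which retention curves alone can miss. If none appears across your tubs' moisture range, skip the correction.

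5. Turn each outside moisture into a potential with the retention curve. Find that value on the upper sensor, take the accompanying lower readings with and without cloth, and turn them back into moistures. Mark extrapolations beyond sensor range.

6. Compare the chambers with both predictions, allowing for replication, distance and drying rate. Controls should fit the cloth prediction. If inoculated chambers fit the cloth-free one, bridging is explanation enough. Only further drying suggests an advantage outdoors.

Finally, cloth can conceal gains from changed soil structure. Measure retention and conductivity on your saved cores without cloth, comparing at equal moisture and at equal potential.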